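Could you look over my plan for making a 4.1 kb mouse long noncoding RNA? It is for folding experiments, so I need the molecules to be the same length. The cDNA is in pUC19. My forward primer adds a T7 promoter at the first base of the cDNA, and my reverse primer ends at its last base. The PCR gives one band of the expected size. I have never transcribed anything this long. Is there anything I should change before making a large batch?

You can keep this design. The concern with long T7 transcripts from pUC clones arises when the transcribed region runs through the replication origin, which can stop about half the polymerases without being marked as a terminator. Your primers enclose only the cDNA, so your amplicon contains no origin. All 4.1 kb comes from the insert, and the standard procedure applies.

1. Repeat the PCR with a proofreading enzyme, a small amount of plasmid, and only as many cycles as you need. Confirm that it still gives one band, since shorter amplicons carrying the promoter would also be transcribed.

2. Purify the product on a column, elute it in RNase-free water, and measure its concentration. Verify its sequence if you have not already done so, and confirm that the primer supplies the only T7 promoter.

3. Set up a 20 microlitre pilot reaction with the amount of PCR template your kit recommends. Include RNase inhibitor and incubate at 37 °C for about two hours.

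4. Digest the template with DNase, then recover the RNA by lithium chloride precipitation or on a column suitable for long transcripts.

5. Run an aliquot on a denaturing agarose gel beside an RNA ladder and look for one main band at 4.1 kb. Denaturing conditions matter because different folds of the same RNA can resemble different lengths on a native gel. This routine check will also reveal degradation or any stop within the cDNA itself.

6. If the pilot is clean, increase the volume while keeping the concentrations the same. Check the large batch on a gel, quantify it, and proceed with your usual folding protocol.

There is no reason here to reclone the cDNA or move to a different vector.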